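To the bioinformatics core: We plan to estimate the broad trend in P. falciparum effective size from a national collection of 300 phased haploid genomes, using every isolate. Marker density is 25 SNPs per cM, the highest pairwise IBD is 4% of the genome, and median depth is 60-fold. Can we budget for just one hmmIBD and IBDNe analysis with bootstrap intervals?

Reply: Extra runs would be needed if family ties within the sample could masquerade as population history. With IBDNe, segments from ancestors less than 1.5 generations back can deepen a false dip around generation 20, despite accurate calling, and a longer cutoff doesn't remove them. Labs report mixed results, so this should be checked in collections containing immediate relatives.

Your pairwise figure already answers that question. Clones share essentially everything, and siblings often share a quarter to a half. With a maximum of 4%, you have no such pairs, and pruning at those levels would return the same dataset each time.

Budget for the single analysis. Your genomes and marker density suit hmmIBD, so we'll use the usual 2 cM minimum, run IBDNe on all 300, and send you the trend with its intervals.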